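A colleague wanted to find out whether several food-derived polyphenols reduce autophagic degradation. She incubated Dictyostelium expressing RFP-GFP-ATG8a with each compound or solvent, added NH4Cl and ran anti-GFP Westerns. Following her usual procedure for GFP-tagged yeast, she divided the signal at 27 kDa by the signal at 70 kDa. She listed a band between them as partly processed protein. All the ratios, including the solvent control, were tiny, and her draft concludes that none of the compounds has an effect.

The conclusion does not follow, because a solvent control that reads almost zero leaves no room to detect inhibition. The band she set aside probably holds the answer. Free GFP is the right product for her GFP-only yeast reporter, but in NH4Cl-treated Dictyostelium the tandem version can lose ATG8a and accumulate as one RFP-GFP piece of about 54 kDa. Free GFP may be undetectable.

She can remeasure her existing scans for a first look, then repeat the work as follows.

1. Include a known autophagy-deficient strain beside the solvent and compound samples. Apply 100 mM NH4Cl twice, for two hours each, to slow digestion and preserve the product. Keep controls without NH4Cl.
2. Calculate the expected fragments from the construct, counting linkers, and preserve the entire 20–100 kDa region.
3. Identify the bands. The roughly 70 kDa reporter should react with GFP, RFP and ATG8a antibodies, whereas the cleaved pair should react only with GFP and RFP antibodies. The ATG8a probe can be omitted if unavailable.
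4. Confirm that the pair is weaker in the deficient strain, allowing for a residual band. This behavior is documented for only one construct under one treatment, and added compounds could alter which fragments survive.
5. Subtract background from both anti-GFP bands and calculate fraction cleaved = RFP-GFP / (RFP-GFP + full-length reporter). Compare each compound with solvent under the same NH4Cl schedule. The value is a suggested comparative index and gives no absolute degradation rate.
6. Inspect 27 kDa in every lane. Add free GFP to numerator and denominator only if it is present and the controls show that it requires autophagy.
7. Image live cells and divide red-only puncta by red-only plus yellow puncta. A compound that reduces autolysosome formation should lower both measures, though not necessarily by the same factor.

She should judge the compounds only once the score separates her solvent control from the deficient strain.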